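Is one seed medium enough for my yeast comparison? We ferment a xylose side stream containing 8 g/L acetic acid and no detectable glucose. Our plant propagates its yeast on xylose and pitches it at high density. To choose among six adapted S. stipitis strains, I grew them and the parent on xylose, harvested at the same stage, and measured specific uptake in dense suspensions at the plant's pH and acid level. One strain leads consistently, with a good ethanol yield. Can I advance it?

Yes, go ahead. Seed sugar can change the winner when production cells must switch from glucose to xylose under acid stress, because a xylose-grown inoculum hides differences in that switch. Your plant grows its cells on xylose and feeds them a stream without glucose, so they never make that transition. Fully induced uptake is the trait you need, and you measured it. A glucose-grown comparison would not alter your choice. Take the leader into the actual side stream and confirm its volumetric rate and ethanol yield there.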